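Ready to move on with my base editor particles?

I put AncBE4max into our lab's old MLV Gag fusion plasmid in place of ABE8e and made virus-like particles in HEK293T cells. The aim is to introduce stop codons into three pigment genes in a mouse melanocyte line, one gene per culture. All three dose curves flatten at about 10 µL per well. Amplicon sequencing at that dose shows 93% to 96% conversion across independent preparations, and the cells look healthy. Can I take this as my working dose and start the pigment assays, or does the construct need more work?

A Gag fusion is translated as a single protein, so the coding sequence of Gag can limit how much editor ends up in the particles. That matters when editing stalls with many alleles still unconverted. A flat curve could then reflect uptake saturated by poorly loaded particles, and you would give the fusion's Gag human-optimized codons and compare editor per p30 before blaming the enzyme.

Your curves flatten at 93% to 96%, however. You have nearly run out of alleles to edit, so the particles already supply enough editor for these targets. A rebuild has almost nothing to add to your knockouts.

Go ahead with the lowest dose that reliably reaches the plateau, which is about 10 µL for these preparations. Include untreated cells and particles carrying a nontargeting guide. Check the reads for the intended stop codons, bystander changes and indels, then confirm protein loss and measure pigment. Titrate each new batch, and report the efficiencies as belonging to this formulation, dose and cell line.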